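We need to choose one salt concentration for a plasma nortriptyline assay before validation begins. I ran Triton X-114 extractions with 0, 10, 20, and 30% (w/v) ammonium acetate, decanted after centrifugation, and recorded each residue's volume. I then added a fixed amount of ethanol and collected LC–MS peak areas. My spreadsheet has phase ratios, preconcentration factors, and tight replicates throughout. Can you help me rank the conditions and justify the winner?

The usual approach is to rank by signal and preconcentration, treating every residue as surfactant phase, but that may penalize your two highest salt levels. At 20–30%, the surfactant can separate between upper and lower aqueous layers. Your recorded volumes would then include the lower one, and your peak areas would reflect extra dilution and salt. Tight replicates cannot exclude this.

Repeat the series before ranking, counting layers at every level, since the point where a third appears is uncertain. Decant and measure the upper liquid. In three-layer tubes, slowly collect the lower liquid with a microsyringe held at the bottom, and measure that too. Only then measure the surfactant volume, Vs, and add ethanol.

Recalculate the phase ratio as Vs/(Vupper + Vlower) and theoretical preconcentration as Vsample/Vs, defining Vsample consistently and allowing for dilution. Affected preconcentration values were too low by a factor of 1 + Vlower/Vs, which your spreadsheet alone cannot supply.

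Finally, determine recovery from spikes added before and after extraction, and assess matrix effects separately. Favour a two-layer condition with adequate recovery, quite possibly 10%.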